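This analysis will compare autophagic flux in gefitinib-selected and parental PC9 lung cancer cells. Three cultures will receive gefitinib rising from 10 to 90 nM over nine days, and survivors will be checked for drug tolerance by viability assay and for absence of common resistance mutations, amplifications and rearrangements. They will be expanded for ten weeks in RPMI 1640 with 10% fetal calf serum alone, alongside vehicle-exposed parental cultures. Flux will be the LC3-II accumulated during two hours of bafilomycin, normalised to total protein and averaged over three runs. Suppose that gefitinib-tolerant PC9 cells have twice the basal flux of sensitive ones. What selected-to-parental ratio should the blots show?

I first need to know what kind of survivor this selection produces. Selecting with a drug and then expanding without it works for lines with stable genetic resistance, such as EGFR T790M or MET amplification, usually obtained over months. It relies on the trait being inherited through many divisions without selection.

Do these cells have that property? Nine days at 10 to 90 nM gefitinib should mainly leave PC9 persisters, whose tolerance is a reversible chromatin and signalling state. Confirming the absence of common resistance alterations makes that reading more likely. The viability assay would show that they were tolerant when selected, but the blots come ten weeks later.

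Could enough tolerance last? I estimate roughly 40 to 60 doublings in drug-free medium, ample time for reversion, with the revertants outgrowing any cells that remain slow cycling. If tolerant cells have twice the flux, the ratio is approximately one plus their fraction of the culture. Even 1.5 would require half to remain tolerant, whereas I would expect a few percent at most. An unscreened mutation or stable epigenetic change is possible, but is unlikely to dominate three cultures after such a brief selection.

I therefore expect a ratio of about 1, because both cultures will be essentially sensitive again, and that would say nothing against higher flux in tolerant cells. To see the twofold difference, I would measure soon after selection, or maintain gefitinib and use a short, defined washout, repeating the viability assay on the cells used for blotting.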